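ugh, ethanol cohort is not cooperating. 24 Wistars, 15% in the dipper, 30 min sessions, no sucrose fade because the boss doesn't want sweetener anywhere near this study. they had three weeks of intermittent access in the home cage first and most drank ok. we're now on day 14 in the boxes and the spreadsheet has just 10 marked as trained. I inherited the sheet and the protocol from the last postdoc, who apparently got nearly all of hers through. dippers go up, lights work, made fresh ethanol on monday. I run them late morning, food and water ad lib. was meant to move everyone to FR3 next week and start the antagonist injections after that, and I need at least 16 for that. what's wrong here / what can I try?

Ten of 24 at day 14 isn't alarming without a fade, and my bet is that many just need longer. First, though, find out what "trained" means in that sheet. Check the formula and weights, then plot each rat's rewards and g/kg. Roughly 0.4 to 0.5 g/kg per session with consistent lever preference is respectable.

1. If the unmarked rats already drink that much, the criterion or sheet is the problem. It may assume a different dipper volume or session length. Agree any correction with your boss and apply it to everyone.
2. If good home cage drinkers barely press, they probably haven't learned the response. Give them a few overnight FR1 sessions with food and water available, then return to 30 minutes.
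3. If they press but sluggishly, check whether late morning falls in their light phase. Run early in the dark phase, and try alternate days, with no home cage ethanol beforehand.
4. If they press but don't drink, watch a session. Check that the cup fills and stays up long enough, and confirm intake with a few blood ethanol samples.

Ask the postdoc how long hers took and whether she used overnight sessions or water restriction. I'd delay FR3 by a week or two and start injections only once baselines are stable. Poor home cage drinkers may never acquire, so start extra rats on intermittent access now if 16 looks tight.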